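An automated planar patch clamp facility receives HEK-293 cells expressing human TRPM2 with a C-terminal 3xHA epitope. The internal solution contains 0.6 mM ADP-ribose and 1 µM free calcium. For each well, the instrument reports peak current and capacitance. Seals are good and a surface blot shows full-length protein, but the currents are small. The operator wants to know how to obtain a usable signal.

Whole-cell current is I = N × P × i, where N counts surface channels, P is open probability and i is single-channel current. Dividing by capacitance C corrects for cell size:

I/C = (N/C) × P × i.

A surface blot reflects only N, so a good band can accompany very little current. Triple HA produces this pattern in human TRPM2, strongly suppressing ADP-ribose currents and nearly erasing H2O2 responses. It probably lowers P by disturbing the C-terminal NUDT9H gating domain, although the mechanism is unsettled.

It follows that raising expression leaves the defect in place. Changing instruments cannot remove it either, and the agonist is already high. The protein itself must change. Insert a stop codon immediately after the first HA copy and verify it by sequencing. This largely restores activity.

To test the repair, compare I/C for single-HA, untagged and mock cells at 0.2 and 0.6 mM ADP-ribose, holding internal calcium constant. Check H2O2 responses with Fura-2 too. The untagged reference matters because electrical evidence for the rescue is limited.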